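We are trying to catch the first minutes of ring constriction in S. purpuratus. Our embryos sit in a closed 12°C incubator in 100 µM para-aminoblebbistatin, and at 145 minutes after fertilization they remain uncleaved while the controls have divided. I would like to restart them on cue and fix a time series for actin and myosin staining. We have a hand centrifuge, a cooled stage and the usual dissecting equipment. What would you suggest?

Most people would begin by spinning the embryos down and washing out the drug, but repeated rinses blur the starting time and consume the minutes you want to sample. Try your dissecting lamps instead. Strong white light can reverse this block with the supposedly photostable inhibitor still present.

Work at your current time point, within about 140–160 minutes after fertilization. Photograph a sample in dim light and fix some embryos as your baseline. Place another small sample on the cooled stage and aim four guides from two fiber-optic illuminators at it. Run them at maximum for 5–7 minutes. Constriction can begin promptly, so fix aliquots during the exposure as well as afterward. Look for broad bands of myosin clusters giving way to furrows rich in actin and myosin.

Leave the remaining culture in the dark, or it may restart too. Its nuclear cycles continue, so use it soon.

The fraction that will finish dividing is not established, and heat may contribute. Pilot several exposure times, monitor the water temperature, and count furrows and completed divisions against equally warm, unlit, treated siblings.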